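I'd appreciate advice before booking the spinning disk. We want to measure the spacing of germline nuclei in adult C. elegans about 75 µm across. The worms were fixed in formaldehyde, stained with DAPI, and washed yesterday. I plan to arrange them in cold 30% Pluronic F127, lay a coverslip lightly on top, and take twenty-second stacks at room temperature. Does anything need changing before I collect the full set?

Lay the coverslip on lightly, just as you propose, so that the gonad keeps its shape. Adults need firm compression in F127 when they are alive, since they can then crawl over a hundred microns in a few seconds unless flattened to around half their width. Yours are fixed and cannot propel themselves. The gel only has to stop them from floating about, and squeezing them could distort the distances you want to measure.

Keep the solution at 4°C until use, position the worms promptly, and cover them within two minutes. Allow the slide to reach room temperature and set before you start. Then choose a z step fine enough to resolve neighboring nuclei, acquire your stacks, and calculate distances between nuclear centers using calibrated voxel dimensions.

Reports on how well this gel holds specimens are not uniform, so image one field twice, twenty seconds apart, to check for passive drift. If the nuclei overlap in the two images, carry on with the remaining animals.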